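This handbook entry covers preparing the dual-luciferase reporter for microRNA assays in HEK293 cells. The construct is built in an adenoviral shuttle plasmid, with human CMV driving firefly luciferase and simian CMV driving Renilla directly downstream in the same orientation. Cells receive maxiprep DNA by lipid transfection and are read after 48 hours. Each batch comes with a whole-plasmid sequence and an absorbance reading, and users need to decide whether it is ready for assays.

Ordinary plasmid checks are sufficient here. Tandem human and simian CMV promoters can recombine and lose the intervening gene while being propagated in an adenovirus, which is why such vectors should pair CMV with an unrelated promoter like EF1α. This reporter goes directly from bacteria into a transient transfection. No virus is grown, and even duplicate CMV promoters can be maintained stably as plasmids.

1. Compare the batch sequence with the reference map. It describes the same DNA that the cells will receive, so a match is relevant evidence of integrity.
2. Check concentration and purity, looking for an A260/A280 near 1.8, because contaminated DNA can transfect poorly.
3. Accept a batch that passes both checks, keeping its existing promoters, since this use gives no reason to redesign it.
4. Transfect equal DNA masses and include a non-targeting microRNA control, so that treatments have a fair baseline.
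5. Subtract background, divide firefly by Renilla in each well, and express the result relative to the control. The ratio corrects for differences in transfection efficiency.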